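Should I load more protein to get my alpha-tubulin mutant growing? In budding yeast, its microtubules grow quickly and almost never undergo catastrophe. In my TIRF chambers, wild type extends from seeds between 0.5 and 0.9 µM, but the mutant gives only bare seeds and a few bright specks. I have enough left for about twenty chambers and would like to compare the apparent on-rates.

Go down in concentration first, trying the pure mutant at, say, 0.5, 0.3, 0.2, 0.15 and 0.1 µM. Its behavior in cells suggests that it favors assembly. Such tubulin can nucleate or aggregate in solution at concentrations that suit wild type, and adding more would make that worse. Bare seeds do not prove this, so consider pelleting a warmed reaction to look for polymer or aggregates.

If seeds elongate, measure several concentrations and fit v = kC − b, where v is growth rate and C is total tubulin. The slope k reflects the apparent on-rate, so you can compare it with the wild-type slope even if the usable ranges never overlap.

If every dilution fails, mix mutant and wild type 1:1 at totals of 0.5, 0.7 and 0.9 µM, pairing each with pure wild type at the same total. Also run 0.45 µM wild type alone. If that stays bare while the blends grow, the mutant is contributing. Support for blending is thin, so repeat it independently and report the rates as belonging to the mixture.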